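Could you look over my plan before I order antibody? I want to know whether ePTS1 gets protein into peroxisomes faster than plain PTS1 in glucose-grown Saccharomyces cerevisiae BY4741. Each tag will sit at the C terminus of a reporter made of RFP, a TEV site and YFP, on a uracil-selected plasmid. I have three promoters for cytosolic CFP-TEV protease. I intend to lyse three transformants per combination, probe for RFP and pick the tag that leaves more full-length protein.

Make your choice at the microscope. In this system, whole-cell blots show no difference between PTS1 and ePTS1, although at high protease ePTS1 concentrates RFP in peroxisomes about ten times more strongly. Pex5p binding agrees with the imaging order. The protease might travel in on its substrate and keep cutting, but the blot could just be insensitive.

1. Use protease at 1, 12 and 140 times baseline, spanning pREV1 to pTDH3, plus a no-protease control.
2. Dilute overnight cultures 50-fold into synthetic complete medium with 2% glucose and no uracil. Grow for six hours at 30 °C.
3. Image live cells on a confocal with a 100× objective.
4. Calculate B, the mean peroxisomal RFP brightness divided by the mean cytosolic RFP brightness.
5. Estimate the fraction imported before cleavage as f = Bv/(Bv + 1 − v), where v ≈ 0.0085 is the peroxisomal share of cell volume.

Save the antibody for confirming that the protease cuts. Compare the two pTDH3 strains first, and take the tag with the higher B.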